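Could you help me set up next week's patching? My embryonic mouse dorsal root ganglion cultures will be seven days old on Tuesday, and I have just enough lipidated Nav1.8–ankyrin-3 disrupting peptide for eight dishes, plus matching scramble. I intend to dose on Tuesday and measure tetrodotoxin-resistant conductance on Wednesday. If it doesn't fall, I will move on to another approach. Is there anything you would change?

Yes, add a cAMP step on Wednesday. In your type of culture, a working peptide cuts conductance by around a third after stimulation but makes no detectable dent without it, so you could abandon it wrongly. Dose peptide and scramble at 30 µM on Tuesday. After 24 hours, give each dish 250 µM 8-Br-cAMP for 30 minutes at 37°C, then patch right away in 500 nM tetrodotoxin. Alternate between the groups and compare maximum conductance, watching for higher capacitance that would exaggerate a per-picofarad drop. Let those stimulated dishes decide whether you move on.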